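Does measuring all the iron in a fluid tell you how much magnetic nanoparticle it holds? After treatment with warm citric acid, it may not. The acid etches the particles, and the assay counts the dissolved debris too. Whenever a method responds to more than your target, you can get a large number from rather little target.

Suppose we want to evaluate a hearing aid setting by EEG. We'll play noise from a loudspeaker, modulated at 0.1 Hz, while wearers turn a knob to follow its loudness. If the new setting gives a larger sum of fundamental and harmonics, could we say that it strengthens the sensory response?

You should recognise another catch-all measurement, which rises whichever ingredient increases. The sensory response is our intact particle, and activity from rating is our dissolved iron. Rating can boost 0.2 and 0.3 Hz while hardly touching 0.1 Hz. We would overestimate the response, and might endorse a setting that merely changes how people work the knob.

Unlike the chemist, we can simply switch off our extra ingredient. Record each setting with and without rating. Remove the short responses that repeat with each swell, then compare fundamentals alone, unless harmonics survive without the knob. This score isn't a validated hearing test, and after cleaning there may be no reliable fundamental under either setting. If so, report that, and leave the task's harmonics out.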